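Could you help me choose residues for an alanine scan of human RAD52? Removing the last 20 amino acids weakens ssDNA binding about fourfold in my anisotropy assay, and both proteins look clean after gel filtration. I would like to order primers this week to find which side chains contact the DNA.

Recombinant RAD52 can mix open and closed rings that SDS-PAGE, intact mass and CD cannot distinguish. Closed rings can bind ssDNA around ten times more weakly, and tail deletions can favor them, so you may have removed no DNA contact.

Hold the primer order. Labs disagree on whether both forms occur, so examine both proteins by high-resolution cation exchange, where open rings elute first, and verify the peaks by electron microscopy. Then retitrate open against open at equal ring concentrations. Scan for DNA contacts only if the binding defect survives.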